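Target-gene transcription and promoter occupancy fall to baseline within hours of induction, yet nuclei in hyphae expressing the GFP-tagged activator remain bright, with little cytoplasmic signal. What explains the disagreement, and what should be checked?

The activator may be gone while its GFP, which resists proteolysis, keeps glowing. Dark cytoplasm doesn't exclude this, since free GFP may stay nuclear in some fungi, as it appears to in Trichoderma reesei. Alternatively, intact activator may stay nuclear without binding DNA, through inducer depletion, feedback repression or modification.

- First run an anti-GFP western across the time course, extracting cold with protease inhibitors. A fading full-length band with accumulating free GFP (27 kDa) or other fragments means brightness overstates the activator, so quantify that band instead.
- Image the same culture you harvest, since coverslip and flask cultures exhaust inducer differently.
- Add fresh inducer and repeat the RT-qPCR and ChIP. Renewed activity suggests inducer depletion, while no response favors feedback or repression.
- Check that the fusion is expressed from its native locus and complements the deletion, as overexpression can mask turnover.

If the protein is intact and stays unresponsive, look for phosphorylation changes on a Phos-tag gel.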